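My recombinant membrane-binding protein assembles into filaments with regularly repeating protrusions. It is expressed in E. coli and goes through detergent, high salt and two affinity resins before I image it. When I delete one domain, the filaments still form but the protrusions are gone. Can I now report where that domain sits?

Not yet, because the protrusions could be bacterial lipid held by that domain. Such cargo can apparently outlast all those purification steps, and it would give the same repeat and the same deletion result. Images cannot settle this, so check chemically.

Extract each construct with chloroform and methanol, then analyze for phospholipids and residual detergent by mass spectrometry. Run a buffer blank, standards and a lipid-spiked sample so that a negative result means something. Favor protein only if that sensitive test is negative and the protrusions have a steady volume matching the domain.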